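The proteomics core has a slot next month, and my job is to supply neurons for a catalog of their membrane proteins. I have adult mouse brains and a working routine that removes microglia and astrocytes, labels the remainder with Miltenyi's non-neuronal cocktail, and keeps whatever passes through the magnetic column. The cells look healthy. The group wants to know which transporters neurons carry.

First I must test a pilot fraction by RT-qPCR for Cldn5 and Olig2 against Map2. Although the cocktail can reach 90% purity, endothelial cells and oligodendrocytes can slip through, and I would catalog their transporters as neuronal. For lingering endothelium, I will put 10 µL of CD31 MicroBeads in with the anti-biotin beads. For oligodendrocytes, I will try anti-O4 depletion before the cocktail. Success varies by laboratory, so I will retest afterward. I will also count cells, since a few tens of thousands could require the core's low-input workflow.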